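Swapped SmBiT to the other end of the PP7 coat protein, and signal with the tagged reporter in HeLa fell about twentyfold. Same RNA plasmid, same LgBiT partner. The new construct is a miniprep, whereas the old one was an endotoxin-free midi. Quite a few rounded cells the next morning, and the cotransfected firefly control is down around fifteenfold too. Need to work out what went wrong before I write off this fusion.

The miniprep is my main suspect. Firefly fell fifteenfold alongside the twentyfold NanoBiT drop, so the normalised signal is about 75% of what it was, and the fusion may be fine. Endotoxin or other carryover would explain both the rounded cells and the poor expression.

Next likeliest is a wrong DNA concentration, since residual RNA inflates miniprep A260 readings and throws off the ratio of DNA to reagent. A dye-based measurement and a quick gel will check that. It could also have been a bad day for the cells or reagent. Toxicity from the fusion itself comes last.

I'll sequence the new plasmid, make an endotoxin-free midi, and transfect the old midi, new midi and miniprep side by side in triplicate, with equal total DNA and firefly throughout. If only the miniprep wells suffer, it was the prep. If everything is poor, I need fresh cells and reagent, and if everything works, it was that day's transfection. If both new preps round the cells, I'll try three- and tenfold less fusion plasmid, topped up with empty vector.

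Each orientation also needs an untagged RNA control, because fold over background is what should decide between them. If firefly recovers but NanoBiT stays low, I'll check fusion expression and try a longer linker before going back to the original orientation.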